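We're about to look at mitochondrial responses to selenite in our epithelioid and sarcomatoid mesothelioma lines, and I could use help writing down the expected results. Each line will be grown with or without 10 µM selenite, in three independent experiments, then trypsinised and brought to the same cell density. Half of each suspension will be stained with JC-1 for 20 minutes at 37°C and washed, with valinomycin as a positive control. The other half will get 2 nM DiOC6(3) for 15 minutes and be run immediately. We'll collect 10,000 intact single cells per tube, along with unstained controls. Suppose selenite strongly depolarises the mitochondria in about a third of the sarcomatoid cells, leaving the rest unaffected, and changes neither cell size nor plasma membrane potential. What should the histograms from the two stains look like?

Both dyes are lipophilic cations that accumulate in polarised mitochondria. DiOC6(3) reports this through green intensity, whereas JC-1 forms red aggregates when concentrated and remains a green monomer otherwise.

DiOC6(3) can also stain the endoplasmic reticulum and other membranes, which could hide depolarisation if that signal dominated. This mainly happens at concentrations tens to hundreds of times higher. At 2 nM, uptake is largely potential-dependent and self-quenching should be negligible. Cell size and plasma membrane potential are unchanged, and matched cell density keeps the dye supply comparable, so background staining should only set a floor under the dim cells.

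Gating could remove the affected cells if they shrank or fragmented, but their unchanged size and plasma membrane potential make substantial loss unlikely. About 3,300 of the 10,000 events should therefore be depolarised.

Untreated sarcomatoid cells should give one main bright DiOC6(3) peak. After selenite, about two-thirds should remain near that position and a third should form a dimmer peak to the left, probably still above unstained cells. JC-1 should show the same split, with two-thirds retaining high red fluorescence and a third losing it, approaching the valinomycin control. Green fluorescence in that third should persist or rise, so the clearest display is a red-to-green ratio histogram or a compensated red-versus-green plot. The two stains should agree on the affected fraction, although the separation may differ and DiOC6(3) may show a shoulder if the peaks are broad. The supposition does not specify the epithelioid response; if those cells are unaffected, their histograms should overlay their own untreated controls.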